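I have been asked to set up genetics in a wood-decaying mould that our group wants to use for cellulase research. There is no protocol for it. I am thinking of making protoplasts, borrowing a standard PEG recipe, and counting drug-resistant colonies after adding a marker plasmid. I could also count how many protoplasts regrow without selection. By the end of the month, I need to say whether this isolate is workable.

A hasty verdict of "untransformable" could really be a verdict on one buffer. Some *Ilyonectria* species transform in mannitol but barely in sorbitol or sucrose, even where sucrose gives the best regrowth. My mould may have other preferences. I will split one protoplast batch among all three sugars at equal molarity, with 40% PEG4000 and a no-DNA control, and plate each on both mannitol and sucrose recovery media. If all fail, I will check survival and vary the PEG concentration. If any succeed, I will adopt the combination giving the most transformants.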